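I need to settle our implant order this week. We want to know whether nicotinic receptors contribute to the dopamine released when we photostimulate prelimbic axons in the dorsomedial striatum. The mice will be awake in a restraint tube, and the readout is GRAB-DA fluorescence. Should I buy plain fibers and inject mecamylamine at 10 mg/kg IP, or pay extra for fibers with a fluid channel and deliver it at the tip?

Buy the ones with the channel. Expect the injection to leave your frontal response nearly whole, even though it is enough to more than halve dopamine responses to visual stimuli. Local delivery removes roughly 60% of the frontal response, so the cheaper experiment would probably give you a false negative.

Record a baseline, start mecamylamine at 2 µg/µL and 0.06 µL/min, and repeat your stimuli about 10 minutes into the infusion. Put every mouse through an identical saline session, and judge the nicotinic contribution by the loss beyond saline.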